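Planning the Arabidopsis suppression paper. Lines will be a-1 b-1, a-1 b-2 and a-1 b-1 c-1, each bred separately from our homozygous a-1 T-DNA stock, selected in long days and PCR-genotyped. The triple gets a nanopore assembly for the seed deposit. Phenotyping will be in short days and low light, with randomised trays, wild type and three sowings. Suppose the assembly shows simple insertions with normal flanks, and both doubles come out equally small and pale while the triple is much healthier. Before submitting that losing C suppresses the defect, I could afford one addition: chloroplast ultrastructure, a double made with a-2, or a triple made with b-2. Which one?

The trays would show that two double-mutant lines are small and pale and that one separately bred triple is healthier. PCR establishes their genotypes at three loci. To read this as suppression, I need the defect to come from losing A and B, and I need the triple to be a plant that would have been sick with C intact.

The agreement between b-1 and b-2 makes a peculiarity of either b stock unlikely. However, both doubles descend from the same a-1 stock, and T-DNA lines can carry additional insertions or other mutations. Such a lesion could cause the pallor, alone or together with loss of B, and could have been fixed in both doubles while segregating out of the triple. Selection in long days might give no warning if it shows only in short days and low light. The triple would then look rescued without C having contributed anything. Randomised trays and three sowings deal with position and batch effects, but would reproduce this inherited difference every time.

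The assembly sounds reassuring, and it does argue against rearrangements at the triple's insertion sites. Yet it comes from the healthy line, precisely the one that would lack the unwanted lesion. It cannot clear the sick doubles.

Ultrastructure would describe the pallor in more detail without identifying its genetic cause. A triple with b-2 is more useful, as it offers another independent segregation, but it draws on a-1 again and could lose the same lesion again. A double with an independently derived a-2 directly tests whether there is an A and B defect to suppress. None of the three supplies a second c allele, so that limit on the claim does not help me choose.

I would make the a-2 double, using b-1, and grow it beside the existing lines in short days and low light. If it is similarly small and pale, submit with the suppression attributed to c-1. If it is healthy despite a-2 being a comparable loss of function, hold the paper and trace what the a-1 stock contributed.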